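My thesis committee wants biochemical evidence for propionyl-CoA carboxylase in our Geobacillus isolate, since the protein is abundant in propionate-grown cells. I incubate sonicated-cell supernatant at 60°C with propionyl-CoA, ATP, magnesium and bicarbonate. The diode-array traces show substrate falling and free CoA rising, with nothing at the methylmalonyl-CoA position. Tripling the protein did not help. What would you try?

Absorbance at 260 nm tracks CoA, so a product hydrolyzed in hot extract vanishes from your trace without being metabolized further. Your first target should therefore be methylmalonate itself, ahead of succinate.

Rerun with 40 mM NaH¹³CO₃, including controls without ATP or substrate. Collect a ten-minute time course, avoid hot acid, and dry under nitrogen. Derivatize for 30 minutes at 70°C with equal volumes of MTBSTFA and anhydrous acetonitrile. At methylmalonate's GC-MS retention time, verified against succinate, calculate area(290) − 0.24 × area(289). A rise confined to complete reactions gives your committee qualitative evidence.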